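A chromatin biologist would naturally assume that wherever the protein MPP8 sits on DNA, the silencing complex HUSH sits too, since MPP8 is one of its parts. But MPP8 has other partners. Its signal can climb at a site even while HUSH is departing.

A gut immunologist makes a similar bet with the standard surface markers for dendritic cells. They work in mouse small intestine, but in colon they also capture unusual macrophages, whose properties get attributed to dendritic cells. Both researchers have taken an identifier into circumstances where something else carries it. Now try a prediction.

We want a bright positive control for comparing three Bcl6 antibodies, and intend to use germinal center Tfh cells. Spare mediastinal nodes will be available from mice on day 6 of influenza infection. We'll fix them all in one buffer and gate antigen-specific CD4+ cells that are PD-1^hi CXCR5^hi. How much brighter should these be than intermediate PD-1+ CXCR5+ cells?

The gate is our MPP8, and day 6 is our colon, a setting with different inhabitants. Germinal centers have yet to form, so we may be selecting an earlier stage and expecting mature behavior of it. We could discard three good antibodies for looking dim.

The analogies can't tell us the brightness. That is a particular fact about this response: early high-gate cells can be well above naive cells in Bcl6, yet no brighter than intermediate ones. The same gate becomes far brighter when centers mature. Laboratories haven't all agreed, so check days 6 and 14 with an already validated antibody, fixed gates and mean fluorescence. Establish whether centers exist by counting their B cells and imaging GL7+ IgD-negative areas. Take your control from nodes that have centers and a high gate clearly above the intermediate level.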